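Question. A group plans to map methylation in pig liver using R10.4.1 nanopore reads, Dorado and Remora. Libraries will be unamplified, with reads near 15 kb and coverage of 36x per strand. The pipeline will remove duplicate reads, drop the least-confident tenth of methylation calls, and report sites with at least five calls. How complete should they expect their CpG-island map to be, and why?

Model answer. Every observation must clear the same score, and a site is reported only if enough observations do. When one class of real cases tends to score poorly, such a rule concentrates its rejections there, while the overall yield still looks healthy. Human genetics offers an example. For unknown reasons, splicing predictors often give low scores to harmful changes at branchpoints, which are sites needed for intron removal, so even lenient cutoffs miss them.

Here the score is call confidence, and the vulnerable class may be island sites. If the unmethylated ones drop out most, as they appear to in human DNA, the map will be patchy and the remaining sites may overstate island methylation.

Random thinning predicts under 1% extra dropout. In human DNA, however, these settings can remove about 10% of island sites, probably because some are ambiguous in almost every read. That figure rests on little evidence, and for pig it is only a provisional allowance.

The group should settle it by counting in a pilot. With one genome-wide threshold, they should record total and passing calls at each site. For islands and each GC-content bin, filter dropout is the number of sites with at least five total calls but fewer than five passing, divided by all sites in that context. Sites that never had five calls should be reported separately.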